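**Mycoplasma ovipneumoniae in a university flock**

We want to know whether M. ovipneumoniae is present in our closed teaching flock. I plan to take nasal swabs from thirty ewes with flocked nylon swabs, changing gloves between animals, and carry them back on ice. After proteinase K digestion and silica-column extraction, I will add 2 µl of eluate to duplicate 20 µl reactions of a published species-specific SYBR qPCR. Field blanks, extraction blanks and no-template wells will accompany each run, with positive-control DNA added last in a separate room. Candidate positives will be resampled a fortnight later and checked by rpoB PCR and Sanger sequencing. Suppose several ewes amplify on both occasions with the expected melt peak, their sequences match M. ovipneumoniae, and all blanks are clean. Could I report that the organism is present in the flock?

Establishing presence in a flock requires convincing detection in some animals, which is less demanding than estimating prevalence or demonstrating freedom from infection. Nasal swabs are appropriate because sheep commonly carry M. ovipneumoniae in the upper airway, often without illness. A closed flock can maintain that carriage for years, so a positive result would be biologically unsurprising. Mycoplasmas lack a cell wall and are readily lysed by the proposed extraction, and loss of viability on ice would not prevent DNA detection.

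Cross-reaction is the most relevant concern. Sheep noses can contain related organisms, including M. conjunctivae and M. arginini, and SYBR dye reports any double-stranded product. An expected melt peak alone would therefore leave some doubt. Here, however, identification also rests on sequencing rpoB, a protein-coding gene that generally separates close relatives well. A cross-reacting organism is very unlikely to produce both the expected qPCR product and a matching sequence in several ewes.

Contamination could produce an authentic sequence, but the design makes that explanation weak. Glove changes limit transfer between animals, the blanks cover collection through amplification, and control DNA is handled last and separately. Carryover of the screening amplicon would not explain amplification of a different locus, and fresh samples a fortnight later provide another independent check. Even transfer between ewes during handling would imply a source within the flock.

Mucus inhibitors, intermittent shedding and the small template volume could all hide infected animals, but they would not create these confirmed positives. PCR also detects dead organisms, although repeated recovery from several noses two weeks apart fits ongoing carriage much better than stray residual DNA. Culture of this fastidious species is unnecessary for the question asked.

The work should go ahead as planned, since the remaining risk of a false identification is very small. With the stated results, M. ovipneumoniae could be reported with high confidence as present in the flock, detected by repeated nasal PCR and confirmed by sequencing.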